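An incision assay is meant to tell which DNA lesions the repair enzyme APE1 can cut. In standard buffer it cuts ordinary baseless sites, while peptide-bearing sites look resistant. Yet those are cut slowly at low magnesium and slightly acidic pH, for unknown reasons. What I take from this is that failure under one condition may only reveal a preference for another.

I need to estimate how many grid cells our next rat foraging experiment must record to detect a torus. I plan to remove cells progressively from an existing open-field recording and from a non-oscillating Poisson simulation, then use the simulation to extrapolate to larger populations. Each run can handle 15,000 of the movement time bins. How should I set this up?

I'll be scoring detection in two kinds of material after a common preparation step. If they have different working ranges, a failure could come from that step and be blamed on the material.

The datasets are my two lesions, and the choice of bins is my buffer. Recorded grid cells display their torus in the most active vectors and largely lose it in random ones. Plain Poisson simulations have the opposite preference, probably because they lack shared oscillations. With random bins I could overestimate how many real cells we need, and with active bins I could get an unduly pessimistic simulated curve. The size of either error needs measuring.

Random bins give me no neutral footing, so at every cell count I'll analyse both datasets with the 15,000 most active vectors and with 15,000 random ones, using about 20 repeats. I'll also simulate cells sharing one oscillatory gain, scaled to average one, with frequencies from our spike spectra. I'll extrapolate from that control only if it tracks the recording under both rules.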